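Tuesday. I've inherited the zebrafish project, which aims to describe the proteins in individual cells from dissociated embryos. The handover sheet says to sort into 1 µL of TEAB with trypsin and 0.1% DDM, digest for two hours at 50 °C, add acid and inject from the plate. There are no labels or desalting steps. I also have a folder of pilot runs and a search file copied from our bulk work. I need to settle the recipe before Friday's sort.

I can see why the sheet is so short, since every addition risks losing material. But what happens to cysteine? With nothing reducing it, those peptides will largely stay linked or oxidize, and I won't identify them.

The change that matters most is fresh DTT in the mix, at 1 mM to begin with. Do I then need to alkylate? I shouldn't, provided I go promptly to about pH 2, keep the plate cold and never raise the pH again. Acid holds back reoxidation, though I can't count on that for long storage.

That bulk search file will have fixed carbamidomethylation. I must take it out, or I'll wrongly conclude that DTT did nothing.

I'll also pair the trypsin with 1.5 ng/µL Lys-C for more complete cleavage, and lower DDM to 0.01%, which should suffice.

Reports from other groups are inconsistent, so Friday's plate gets 0, 0.5, 1 and 2 mM DTT, with matched cell sizes, random run order, and no match-between-runs or multi-cell references. I'll keep the smallest dose that brings cysteine precursors to a plateau without worsening totals or digestion.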